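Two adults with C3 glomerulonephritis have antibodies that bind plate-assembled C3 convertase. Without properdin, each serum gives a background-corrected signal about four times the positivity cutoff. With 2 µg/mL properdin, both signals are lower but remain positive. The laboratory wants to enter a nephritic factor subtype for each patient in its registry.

Only one properdin concentration was tested, and it is below circulating levels. Assume that signal equals S₀/(1 + concentration/IC50), where IC50 is the concentration that halves binding. With S₀ at four times cutoff, any IC50 above about 0.7 µg/mL stays positive here. That admits both properdin-inhibited and independent antibodies, so positivity cannot separate them.

Therefore, measure convertase stabilization in serum with and without properdin blockade. Independent antibodies work either way, inhibited ones only under blockade, and dependent ones only without it. Support this by titrating properdin and comparing binding IC50 values with functionally typed references.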